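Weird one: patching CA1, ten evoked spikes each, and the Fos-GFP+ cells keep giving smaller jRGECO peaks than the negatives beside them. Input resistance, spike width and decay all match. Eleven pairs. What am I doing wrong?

Probably nothing. In slices, Fos-induced CA1 pyramidal cells can give smaller calcium transients per spike despite similar decay and intrinsic properties. The mechanism is unknown and the size may depend on your indicator, so check the measurement too.

- Extra baseline signal would shrink ΔF/F without changing kinetics. It could come from GFP leaking into the red channel or from the nonresponsive aggregates that jRGECO forms. Compare raw F0 and ΔF in your eleven pairs: similar ΔF with higher F0 points here. Exclude puncta, subtract local background, and measure leakage in GFP-only tissue at identical settings. On a two-photon, exciting at 1040 nm or longer reduces GFP excitation.

- Higher resting calcium in recently active cells would also raise F0 and leave less headroom. Finish each recording with a long, high-frequency train to approach saturation. A higher F0/Fmax after background correction supports this, although nonresponsive indicator can mimic it. Lower indicator expression would instead reduce both values, and matters most if you are comparing raw peaks.

- Calcium entry could be lower, since recent activity can regulate calcium channels without noticeably changing spike width. Matching decay argues against a large difference in buffering or clearance. Try 1, 2, 5 and 10 spikes at a fixed frequency. A deficit that appears only with longer trains suggests saturation or altered entry during the train, whereas a constant proportional deficit fits baseline contamination or less entry per spike.

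Image at a fixed time after break-in and alternate which cell you patch first, because whole-cell dialysis washes out indicator and runs down calcium currents.

If you need the cause, repeat several pairs in Fos-GFP slices without jRGECO, using a red dye such as Cal-590 at about 100 µM and allowing 15 to 20 minutes for loading. I would expect the difference to persist. One that disappears implicates jRGECO, while one that survives leakage correction justifies measuring calcium currents.

Either way, your imaging probably underestimates firing in Fos+ cells, so keep these pairs as calibration. Calculate g, the integrated ΔF/F per spike in positives divided by that in negatives, with uncertainty across mice. If responses are roughly linear, divide your positive-to-negative ratio of integrated ΔF/F per second by g to estimate the firing ratio. If g varies with spike count, report a range. Treat the correction as provisional in vivo.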